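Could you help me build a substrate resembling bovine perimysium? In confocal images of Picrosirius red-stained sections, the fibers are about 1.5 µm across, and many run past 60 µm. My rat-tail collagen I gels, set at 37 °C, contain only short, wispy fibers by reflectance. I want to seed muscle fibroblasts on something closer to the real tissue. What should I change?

Most people would first move gelation to 4 °C. That enlarges fibers, but expect it to fall short of perimysium. Stay at 37 °C and crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, which produces long, thick bundles.

That occupancy means about 200 mg/mL, assuming a hydrodynamic radius of 2.5 nm. Make a 400 mg/mL stock in PBS and mix it equally with 2.25 mg/mL collagen neutralized to pH 7.5. Cast, incubate for an hour, and rinse twice with PBS before seeding.

Polymer size is the choice that matters most. At the same occupancy, heavier PEG gives shorter, thinner fibers, perhaps because viscosity hinders assembly. Leaving it out gives the finest mesh, as you have now.

This guidance rests on one laboratory's system, and the dose is sensitive to the assumed radius, so pilot concentrations on either side. Run identical ridge detection on gels and sections. Measure stiffness as well, since bundled gels can be roughly five times stiffer and your fibroblasts may respond to that.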